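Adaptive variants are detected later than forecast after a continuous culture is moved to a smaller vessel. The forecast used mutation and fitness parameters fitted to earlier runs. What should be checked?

Check population size first. A smaller culture produces fewer mutants per generation, so successful variants arise later and less predictably, even with unchanged mutation rates and fitness effects.

1. Recalculate mutation supply from measured working volume and viable cell density. Multiply population size by the beneficial mutation rate and the chance of escaping drift, roughly the selection coefficient to twice that. If the result is near or below one per generation, waiting time matters and a deterministic forecast will run early. Run about 1,000 stochastic simulations at the new size instead.
2. Measure the dilution rate by weighing a day's effluent, and recalculate elapsed generations. Small errors in outlet height matter more in a small vessel.
3. Compare inocula and detection thresholds. Earlier runs may have started with variants already present, inflating the fitted mutation rate, so refit with an initial variant fraction.
4. Check the fitting model. With selection near 0.1 per generation, a Wright-Fisher model can fit chemostat sweeps well yet overestimate the mutation rate severalfold, overstating mutation supply in the smaller vessel. Refit and forecast with an explicit chemostat model, or measure your setup's bias by fitting chemostat simulations with known rates.
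5. Compare pH, oxygen and residual limiting nutrient, since altered mixing or aeration can change selection. Match the old conditions or remeasure fitness.

The quickest distinction comes from plotting the log ratio of variant to ancestor against measured generations. A later rise with the same slope points to mutation supply or the inoculum, while a shallower slope suggests weaker selection. If it remains unclear, spike in a marked variant at 1% to measure selection directly.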